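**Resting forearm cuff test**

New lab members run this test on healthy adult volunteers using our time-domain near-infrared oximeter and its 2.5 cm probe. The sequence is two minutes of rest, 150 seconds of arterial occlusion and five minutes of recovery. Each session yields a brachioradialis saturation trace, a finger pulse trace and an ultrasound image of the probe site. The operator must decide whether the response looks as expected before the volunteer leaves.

The trace falls because tissue keeps extracting oxygen from trapped blood. The instrument converts light from muscle, fat and skin into one saturation, so the slope also reflects its sampling volume and algorithm.

1. Check the muscle and measure the fat, because these expectations apply to brachioradialis under about 4 mm.
2. Fit the first minute of occlusion and compare it with the time-domain reference of about 4 percentage points per minute. Continuous-wave figures or oxygen-consumption calculations can suggest more than double this, making a good recording look faulty. Deeper sensing need not steepen the slope.
3. Estimate the minimum as baseline minus rate times duration to check the trace's depth. A steady fall from 70% gives 70 − 4 × 2.5 = 60%.
4. Judge the cuff by loss of the finger pulse, because a gentle decline does not establish a leak.
5. Log each slope and refine our expected range, because the reference comes from limited work in young adults on one instrument design.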